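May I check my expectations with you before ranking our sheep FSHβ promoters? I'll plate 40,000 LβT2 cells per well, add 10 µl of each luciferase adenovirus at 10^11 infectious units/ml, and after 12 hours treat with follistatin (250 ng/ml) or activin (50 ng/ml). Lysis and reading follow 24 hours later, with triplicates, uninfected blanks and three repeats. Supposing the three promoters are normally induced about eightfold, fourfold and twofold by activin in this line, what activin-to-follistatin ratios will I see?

The signal starts with the virus delivered. Ten microlitres at 10^11 infectious units/ml contains 10^9 units, which over 40,000 cells is 25,000 per cell. Reporter experiments usually use roughly 10 to 100.

Some virus will stay in the medium, and mouse cells may take it up inefficiently, but even 1% entry leaves about 250 genomes per cell. A replication-defective vector is still harmful at this exposure, because capsid proteins disrupt attachment and endosomes without any replication. Over 36 hours, many cells are likely to round up, detach or die. Their luciferase leaks out or leaves with the medium before lysis, and uninfected blanks cannot correct for that loss.

In surviving cells, the genomes reaching the nucleus compete for a limited supply of activated Smads and partners such as FOXL2. Surplus copies can still contribute basal transcription, including that driven by vector sequences, while adding little activin response. Follistatin removes activin but cannot silence this background. As an illustration, an added background four times the normal baseline turns ratios of 8, 4 and 2 into 2.4, 1.6 and 1.2.

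The remaining enzyme is then converted into light. Very bright lysates could saturate the detector and compress the ratios further. Diluting the lysate would reveal and fix that, but would not restore regulation already lost in the cells.

The likely result is therefore erratic ratios compressed towards 1, with damaged cultures and no dependable ranking. Exact values cannot be predicted. First confirm that the titre means infectious units rather than particles. If it does, 10 µl of a 1:250 dilution gives 100 units per cell. Test about 10, 30, 100 and 300 per cell, checking viability, and use the lowest dose that puts the follistatin signal well above blank. Ratios near eight, four and two should then be attainable.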